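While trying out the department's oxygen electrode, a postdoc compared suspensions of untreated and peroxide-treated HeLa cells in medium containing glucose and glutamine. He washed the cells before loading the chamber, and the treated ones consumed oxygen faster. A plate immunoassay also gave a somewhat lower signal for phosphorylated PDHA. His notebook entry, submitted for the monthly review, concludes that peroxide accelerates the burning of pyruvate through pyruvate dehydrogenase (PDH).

The entry probably has the direction wrong. An electrode records oxygen use from every fuel, and peroxide-treated cells can respire faster by drawing on glutamine. The immunoassay sees only one control on PDH. A second, reversible oxidation of three cysteines in the DLAT subunit, can suppress the enzyme even when inhibitory phosphorylation declines.

The deciding measurement is the enzyme's own rate. He should prepare mitochondria from both groups with phosphatase inhibitors, avoid reducing agents that could reverse the oxidation, and compare PDH activity at equal protein.

At the electrode, he should run four conditions: untreated, peroxide alone, glutaminase inhibitor alone, and both together. If the combination respires less than the inhibitor alone, the original rise depended on glutamine. To follow pyruvate in living cells, he can supply carbon-13 glucose for five to ten minutes and divide labeled citrate by labeled pyruvate, expecting a lower ratio after peroxide.

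The evidence comes from only a few cell lines and is mixed across groups, so he should confirm inhibition before recording it as fact.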